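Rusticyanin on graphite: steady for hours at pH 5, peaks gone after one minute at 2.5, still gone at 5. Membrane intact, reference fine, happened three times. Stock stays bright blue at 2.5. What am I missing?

Most likely the protein unfolds or loses its copper on the graphite at pH 2.5. The blue stock only shows that it tolerates acid in solution. Adsorption can destabilise it irreversibly, even at its native pH, and a dead layer can then block healthy protein from reaching the electrode.

The other candidate is desorption, because acid protonates the surface oxides that bind the protein. With a membrane retaining it, though, I'd expect some recovery at pH 5, provided the cutoff is well below its 16.5 kDa (3.5 kDa is sensible).

After the next failure, recover the liquid under the membrane and try it on freshly polished graphite at pH 5. Then rinse the used electrode without polishing and add fresh protein. If the recovered protein works and the used electrode doesn't, the surface is blocked. If both work, desorption or loss of a thin active film is more likely.

For surface damage, try gold coated overnight in 1 mM mercaptohexanol, which is usually gentler. For desorption, try a hydrophobic monolayer such as hexanethiol, which relies less on charge but can itself distort some proteins, so check it at pH 5 first. Step down by half a pH unit using premixed sulfate solutions and a fresh film per step, returning to 5 each time and comparing peak areas to find each surface's threshold. Make sure your window covers the acid midpoint, around +680 mV versus SHE.

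If you only need the potential at 2.5, fall back on a mediated titration following the blue band near 600 nm.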